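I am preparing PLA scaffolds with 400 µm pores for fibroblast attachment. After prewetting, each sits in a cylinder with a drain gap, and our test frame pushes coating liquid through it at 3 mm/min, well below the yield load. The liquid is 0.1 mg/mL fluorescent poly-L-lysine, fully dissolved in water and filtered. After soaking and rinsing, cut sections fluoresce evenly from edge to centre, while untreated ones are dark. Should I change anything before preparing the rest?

Keep your settings. Plunger speed becomes a concern with concentrated particle slurries in draining moulds, where a slow stroke probably lets water escape until the remaining paste is too stiff to enter the pores.

Your poly-L-lysine is dissolved. It travels with the water, so drainage leaves no thickening bed of solids behind, and your sections show that it reaches the centre.

Continue at 3 mm/min with the same prewetting, soak and rinse. Cut open one scaffold per batch and image it beside an untreated control at the same exposure.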